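In patient-derived xenografts of chemotherapy-resistant triple-negative breast cancer treated with dasatinib for three weeks, Src family kinases, their substrates, DDR1 and ephrin receptors remain less phosphorylated than in vehicle controls one to three weeks after dosing ends. If you are planning phosphotyrosine profiling, dismissing these late tumors because the drug has a short half-life would waste informative tissue.

In these models, the decrease occurs even in tumors that regrow during treatment, so it does not show that growth is controlled. Bulk RNA sequencing of these late samples is no substitute, because its responses differ by model, with no responsive gene shared by all.

Why the decrease lasts is not established. Continued inhibition, perhaps by residual drug, is one possible explanation, and altered protein abundance or cell composition is another. Late samples are worth analyzing either way, but measure drug in the tumor before claiming that the effect outlasts it.

Expect the decrease in these models after three weeks of intraperitoneal dasatinib at 12.5 mg/kg per dose in immunodeficient mice. With other inhibitors, regimens or tumors, keep late samples and immunoblot a few beside similarly sized vehicle tumors. Probe phosphorylated and total forms of the target (Y419 for Src) and one substrate, and proceed to profiling if the phospho-to-total ratios fall. If the totals fall in step, suspect altered abundance or composition. If nothing falls, or you need to know how quickly or deeply a dose inhibits its target, sample within hours of dosing.

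One way to profile the tumors is as follows.

1. Flash-freeze three to five tumors per arm per model.
2. Label peptides with isobaric tags, then enrich with phosphotyrosine antibodies followed by metal affinity.
3. Correct loading with channel medians from the immunoprecipitation supernatant.
4. For each site, calculate log2(intensity / mean vehicle intensity) within each model, and test treated against vehicle with Benjamini–Hochberg correction.
5. Look for coordinated decreases in Src family kinases, their substrates and other dasatinib targets. Run kinase enrichment on the decreased phosphoproteins to see whether the pattern fits the drug.

Whichever workflow you use, record time since dosing, and account for tumor size, protein abundance and cell composition before calling a decrease ongoing inhibition. Above all, keep the tumors collected from these models one to three weeks after dasatinib, expect reduced target phosphorylation, and profile them against their vehicle controls before dosing new animals.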